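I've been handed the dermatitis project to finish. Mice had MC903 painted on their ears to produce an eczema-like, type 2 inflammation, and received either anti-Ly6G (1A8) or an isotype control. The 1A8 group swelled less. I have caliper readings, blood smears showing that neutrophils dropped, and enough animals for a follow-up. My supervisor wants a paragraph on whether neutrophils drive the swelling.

Before writing "neutrophils", I need to know what else left those ears. This skin fills with eosinophils, and in type 2-inflamed lungs eosinophils can carry Ly6G and disappear under 1A8. I can't assume skin behaves likewise, so I'll look.

I'll stain inflamed ears from mice never given 1A8, judging dim eosinophil Ly6G against a fluorescence-minus-one control. Then I need eosinophils, neutrophils and CD4 T cells per ear in both groups. Ly6G stays out of my gates, since injected antibody masks it and a Ly6G-negative gate would discard the very eosinophils I'm worried about. CD11b, Siglec-F and high side scatter should find them, and cytospins will confirm both granulocyte gates. Percent loss is 100 × (1 − treated count / isotype count).

If eosinophils hold steady, neutrophils look like contributors. If they drop, I'll add anti-CCR3 with its own isotype, checking that it spares neutrophils and removes at least as many eosinophils. Unchanged swelling there would support neutrophils, while reduced swelling would leave their role open. Today I can only write that anti-Ly6G treatment reduced swelling.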